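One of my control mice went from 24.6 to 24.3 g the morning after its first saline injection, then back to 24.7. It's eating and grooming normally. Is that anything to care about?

No, that's normal. A 0.3 g dip is about 1% of body weight, and a mouse can vary by a gram or so over a day with feeding, drinking and emptying its bladder. The first handling and injection may have put it off its food briefly, but it has already regained the weight and is behaving well. Record the weights, keep it in the study and carry on as planned.

For the rest of the series, these are the things that would be worth raising with the veterinary staff:

- Weight keeps falling over two or three days, or drops about 10% below baseline. Humane endpoints are often 15 to 20%, but use the limit in your protocol.
- The mouse becomes hunched, ruffled or unusually quiet, or stops eating.
- The injection site becomes swollen or sore, or the abdomen looks distended after an intraperitoneal dose.

To keep the noise down, weigh at the same time each day, before injecting and on the same balance, because mice tend to be heavier after their night's feeding. Tracking each animal as a percentage of its starting weight also makes a real decline easier to spot.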